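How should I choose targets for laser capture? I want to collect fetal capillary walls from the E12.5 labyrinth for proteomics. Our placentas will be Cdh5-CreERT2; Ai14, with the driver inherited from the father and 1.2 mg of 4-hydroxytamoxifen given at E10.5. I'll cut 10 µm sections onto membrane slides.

Best answer: It's tempting to cut whatever glows, but then one marker decides what enters your tube. Markers get called specific after a survey of some tissues, and can select quite different cells in the next. Smooth muscle actin identifies activated fibroblasts in damaged mammalian hearts, whereas the extra positive cells in non-regenerating zebrafish hearts lack a fibroblast reporter.

You would collect trophoblast and report its proteins as endothelial. Your pulse labels sinusoidal giant cells and syncytiotrophoblast I, probably via their own Cdh5 expression, but not layer II. Red therefore surrounds maternal blood, in addition to marking fetal endothelium and most blood progenitors. Paternal inheritance is no protection, as trophoblast belongs to the conceptus.

Choose targets by a rapid CD34 or Endomucin stain. On adjacent sections, check your choices by confocal with MCT1 for layer I and MCT4 for layer II. Cut only on the fetal side of the MCT4 band, and call the material endothelium-enriched, since the laser won't separate such thin layers cleanly.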